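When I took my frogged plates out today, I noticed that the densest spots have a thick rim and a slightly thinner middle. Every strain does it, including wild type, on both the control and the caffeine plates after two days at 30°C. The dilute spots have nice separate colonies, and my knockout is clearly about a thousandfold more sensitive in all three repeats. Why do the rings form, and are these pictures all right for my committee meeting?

The rings are normal, and your pictures are fine to show. As each drop dries, liquid flows towards its edge and carries cells with it, just as in a coffee stain. Cells at the rim also have better access to fresh nutrients, so they outgrow the crowded middle.

Since every strain does this on both media, it has no bearing on the caffeine sensitivity, and a thousandfold difference in three repeats is convincing.

For the slide, put the control and caffeine plates side by side with the same image settings. Label the caffeine concentration and dilution steps, and note that they show two days at 30°C and represent three experiments.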